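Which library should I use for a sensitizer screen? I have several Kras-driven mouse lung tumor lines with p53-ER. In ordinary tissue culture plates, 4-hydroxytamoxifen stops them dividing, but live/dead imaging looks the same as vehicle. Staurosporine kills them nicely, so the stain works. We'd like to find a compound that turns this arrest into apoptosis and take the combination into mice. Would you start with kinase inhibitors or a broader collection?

Before buying either, find out whether p53 already kills your cells in 3D. Such lines can show only arrest on plastic while undergoing both arrest and apoptosis in Matrigel, as tumors do in mice. You could spend the whole screen overcoming resistance that belongs to the dish. Staurosporine shows that you can detect death, but not that your culture lets p53 cause it.

Not every lab sees this, and the support comes from one mouse model, so check several independent lines with monolayers alongside.

1. Suspend roughly 5,000 cells per chambered coverslip well in cold Matrigel and medium at 3:2. Set at 37°C and add medium. Adjust seeding so control colonies stay apart.
2. After about 48 hours, start 100 nM 4-hydroxytamoxifen or vehicle, replacing it daily. Include cells without p53-ER in both formats to catch drug toxicity.
3. After 72 hours of treatment, add calcein AM and ethidium homodimer directly to the gels, since extraction can lose dead cells. Count several focal planes and calculate dead / (live + dead).
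4. Fix sister gels for an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. Quench the autofluorescence and check background. Permeabilize, block, and stain overnight for cleaved caspase-3, trying 1:200 first.
5. Pulse separate wells with EdU to measure arrest. For flow, use cell recovery solution for 45 minutes at 4°C, then trypsin.

Compare each format with its own vehicle. You have apoptosis if dead fraction and caspase staining both rise, provided death isn't limited to the cores of large colonies, where it happens spontaneously. Expect arrest too.

If only the gels show killing, report both formats and confirm with tumor TUNEL and Ki67 if you can. Then design your screen in 3D, looking for compounds that add to the killing p53 already produces.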